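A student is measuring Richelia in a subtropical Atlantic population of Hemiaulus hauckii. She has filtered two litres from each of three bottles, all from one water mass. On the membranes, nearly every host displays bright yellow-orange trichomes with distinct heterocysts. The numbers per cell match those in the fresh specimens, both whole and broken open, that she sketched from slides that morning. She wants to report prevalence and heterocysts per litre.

Question 1. Under what circumstances do membrane counts fail for this diatom?

They fail when its symbionts fluoresce only red, as can happen in North Pacific summer blooms near 30°N. The trichomes then resemble chloroplasts in colour and are masked by the filter. Plentiful hosts that seem empty are the warning sign, and they call for gently crushing live cells on glass and identifying Richelia by its form.

Question 2. Does that concern apply to her samples?

It does not. Her symbionts are orange and already visible in nearly every host, and the fresh specimens showed no extra ones. The species name alone is no reason to reject a direct count. She can carry on with her membranes for this water mass.

Question 3. How should she obtain her two quantities?

For prevalence, she divides the number of hosts containing a trichome by the number inspected. For heterocysts per litre, she counts all heterocysts on each membrane and divides by two litres. She then reports the means and the variation among her three bottles.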